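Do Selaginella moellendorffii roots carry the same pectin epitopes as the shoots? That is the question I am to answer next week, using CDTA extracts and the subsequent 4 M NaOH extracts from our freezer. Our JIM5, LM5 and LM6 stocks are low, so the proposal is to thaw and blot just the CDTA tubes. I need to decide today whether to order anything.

Those NaOH tubes could hold most of my signal. In this spikemoss, homogalacturonan, galactan and arabinan can all show up mainly in alkali, whatever I am used to from flowering plants. I cannot even economize on JIM5, because it still binds that extract after the methyl esters are removed. A blank CDTA spot would never justify saying that roots lack an epitope.

I will order more of all three antibodies, plus LM19 to try for homogalacturonan that JIM5 misses, and blot both extracts, comparing unsaturated spots from equal starting masses.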